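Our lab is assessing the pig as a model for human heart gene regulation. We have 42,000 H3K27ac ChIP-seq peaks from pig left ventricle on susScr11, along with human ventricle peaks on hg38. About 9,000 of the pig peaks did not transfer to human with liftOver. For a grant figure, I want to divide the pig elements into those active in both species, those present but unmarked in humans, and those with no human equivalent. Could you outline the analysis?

The most important job is to test those 9,000 peaks against a second, independently built alignment, because many may have a human counterpart. A chain file reflects one pipeline's choices about anchoring and filtering matches. Regions it left out stay unmapped however far you relax liftOver, while a different pipeline can often align them.

Start by downloading the Ensembl EPO mammalian alignment. Confirm that its pig and human assemblies match yours, and convert coordinates if they do not. A multiple alignment built from the same chains would mostly repeat their misses.

Next, put all 42,000 peaks through both sources. For liftOver, set minMatch to 0.1. For EPO, accept a peak when one or more of its bases pair with a human base, remembering that gaps do not count.

Then make a two-by-two table of success and failure in each source. The two may map almost the same percentage while missing different elements, so compare them peak by peak. With A placed by liftOver, B by EPO, and C by both, your non-alignable fraction is 1 − (A + B − C)/42,000.

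Before drawing anything, make sure that peaks placed twice land at the same human locus. View some that only one source placed and check that the flanking genes are in the expected order, since accepting either source also admits false matches from each.

For the figure, any placed peak that overlaps a human H3K27ac peak is conserved. A placed peak without that overlap is alignable but unmarked. Only the double failures belong in your third category, which I would label "not alignable by either method." Redraw the figure with a stricter aligned-base cutoff to see whether the message holds.

That third category is where this work matters most, and contrasts between conserved and non-conserved elements may barely move. It can roughly halve at human-to-mouse distances, but that estimate is weakly supported and may not carry over to pig, so rely on your own table.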